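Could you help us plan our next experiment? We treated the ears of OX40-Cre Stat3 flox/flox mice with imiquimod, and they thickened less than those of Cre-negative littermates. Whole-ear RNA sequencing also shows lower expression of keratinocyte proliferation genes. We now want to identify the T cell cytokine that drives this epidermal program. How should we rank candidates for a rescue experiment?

Hold off on ranking, because there may be no missing cytokine. OX40-Cre recombines extensively in healthy epidermis and hair follicles, so treat your mice as lacking Stat3 in both T cells and keratinocytes. Keratinocyte loss could directly produce that signature, and littermate controls cannot exclude it.

First measure Stat3 deletion in sorted keratinocytes and T cells, since floxed alleles differ in sensitivity. Examine untreated ear sections with a Rosa26 Cre reporter too, because OX40 staining can miss recombined skin.

Unless keratinocytes are spared, rebuild the comparison. Give irradiated, congenically marked, Cre-negative hosts marrow from either your mutants or Cre-positive donors with wild-type Stat3. Wait eight to twelve weeks, confirm chimerism, and apply imiquimod. Use Rag-deficient hosts if surviving T cells could mask the difference. In parallel, put wild-type marrow into mutant and control hosts.

Rank cytokines using only the expression changes that follow donor genotype, and confirm their T cell origin by transferring purified cells. Changes that follow host genotype point toward the skin itself.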